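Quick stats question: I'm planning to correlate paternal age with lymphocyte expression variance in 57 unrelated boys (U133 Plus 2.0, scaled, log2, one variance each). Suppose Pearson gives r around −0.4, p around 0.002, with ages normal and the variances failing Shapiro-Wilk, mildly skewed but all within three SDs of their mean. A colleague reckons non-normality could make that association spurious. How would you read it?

I'd read it as a moderate negative association: boys with older fathers tend to have lower expression variance. The non-normality you describe is no good reason to call it spurious.

Your colleague's worry would apply if a few extreme points were carrying the correlation, or if the distributions were so heavy-tailed that the p-value became unreliable. You have mild skew, nothing beyond three SDs, and 57 independent observations. Pearson's r doesn't need normality to describe a linear trend, and its test holds up well in those conditions. In fact, when one variable is normal, as your ages are, the usual test of independence remains valid whatever the shape of the other. Failing Shapiro-Wilk tells you that a departure from normality is detectable, which says little about whether it is large enough to matter.

Your result also has room to spare. An r of −0.4 gives a t of about −3.2 on 55 degrees of freedom, and the p-value would have to be wrong by roughly 25-fold to reach 0.05. Mild skew won't do that.

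I'd report r and p with the scatterplot and a 95% confidence interval, which comes to roughly −0.60 to −0.16. Paternal age would account for about 16% of the between-boy variation in your measure, so the direction is well supported, while the strength is only loosely pinned down.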